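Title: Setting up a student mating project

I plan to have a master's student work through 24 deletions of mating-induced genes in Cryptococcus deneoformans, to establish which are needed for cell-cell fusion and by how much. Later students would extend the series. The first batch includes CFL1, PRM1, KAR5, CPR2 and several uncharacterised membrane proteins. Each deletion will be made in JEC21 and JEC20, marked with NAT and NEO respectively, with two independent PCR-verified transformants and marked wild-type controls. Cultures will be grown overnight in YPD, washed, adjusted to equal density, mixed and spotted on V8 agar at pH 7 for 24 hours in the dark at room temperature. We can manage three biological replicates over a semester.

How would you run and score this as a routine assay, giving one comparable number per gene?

With different markers in the two parents, I can count fusion products as colonies resistant to both nourseothricin and G418, so I first check the counting range. If a spot holds roughly a million cells and between one in a hundred and one in a thousand fuse, it yields thousands of colonies. That allows tenfold and probably hundredfold defects to be measured. It also makes exhaustion of partners within 24 hours unlikely.

Parental growth could distort the frequency, since two extra doublings change the denominator fourfold. Counting each parent at harvest would expose large differences. Either partner might also supply a missing function, but having deletions in both backgrounds allows mutant-by-mutant crosses. Two independent pairs per gene, repeated three times, make 144 crosses, which seems manageable in batches once the strains exist. V8 and room temperature will drift between batches, so each needs its own wild-type reference.

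What concerns me more is the time between fusion and counting. Cells fuse within a day, but a colony needs several more days of growth while retaining both markers. A KAR5 mutant might fuse normally yet fail to form a stable diploid, although growth as a dikaryon could hide that defect. Likewise, losing the adhesin Cfl1 could change clumping and recovery. Either could shift colony counts without changing fusion, and the uncharacterised proteins might do the same.

I would run the mutant-by-mutant crosses as described, harvest whole spots, disperse them thoroughly and plate dilutions on double and single selection. I would score double-resistant colonies per colony of the scarcer parent, divide by the same-plate wild-type value and report the geometric mean, giving zeros as upper limits. My one added precaution is to check KAR5, CFL1 and any hits microscopically for cytoplasmic mixing between differently labelled parents before calling them fusion defects. I am fairly confident the score will compare recoverable fusion products well, but alone it risks blaming fusion for a later failure.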